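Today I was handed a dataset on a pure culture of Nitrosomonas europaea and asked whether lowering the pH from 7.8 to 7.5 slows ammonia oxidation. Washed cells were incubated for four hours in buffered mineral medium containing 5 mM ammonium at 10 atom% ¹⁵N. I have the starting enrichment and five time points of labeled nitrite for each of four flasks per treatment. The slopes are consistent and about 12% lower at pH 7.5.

Can I trust the starting enrichment throughout? It would mislead me in a community that regenerates enough unlabeled ammonium to dilute a small pool, since unequal dilution can imitate a 12% effect. But these are washed cells in 5 mM ammonium. Lowering the enrichment by even one part in a hundred would take about 50 µM of fresh ammonium, far beyond their plausible release in four hours.

I will divide each labeled nitrite slope by 0.10 as usual, compare the flasks, and report the decrease with its confidence interval. No extra incubations are needed.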